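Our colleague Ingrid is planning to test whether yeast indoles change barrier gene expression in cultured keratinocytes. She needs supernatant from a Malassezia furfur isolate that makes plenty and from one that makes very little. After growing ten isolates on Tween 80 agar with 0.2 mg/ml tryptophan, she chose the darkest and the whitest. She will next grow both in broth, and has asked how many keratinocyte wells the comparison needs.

Replication cannot help if her negative control makes indoles in broth, and it might. A competent strain can stay white on Tween 80 agar with so little tryptophan, then produce freely given suitable carbon and sulfur. A real keratinocyte effect could then vanish from the comparison. Ingrid should choose her pair again on peptone-free mDixon at 0, 0.1, 0.25 and 0.5 mg/ml tryptophan. Her low candidate must also grow well and remain pale on a sulfate-containing glucose and lipid base. She should verify the actual supernatants by LC-MS before counting wells.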